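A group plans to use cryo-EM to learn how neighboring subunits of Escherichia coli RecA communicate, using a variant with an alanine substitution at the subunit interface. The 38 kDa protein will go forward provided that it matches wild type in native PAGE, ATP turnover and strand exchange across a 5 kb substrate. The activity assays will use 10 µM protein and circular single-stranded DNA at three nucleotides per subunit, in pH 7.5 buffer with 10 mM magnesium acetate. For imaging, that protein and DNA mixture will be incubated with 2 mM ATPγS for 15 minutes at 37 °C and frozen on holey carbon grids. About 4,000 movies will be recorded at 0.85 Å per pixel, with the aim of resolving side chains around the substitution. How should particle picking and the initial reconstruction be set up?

Although 38 kDa sounds too small for easy alignment, RecA with single-stranded DNA and ATPγS forms long helical filaments, so I would be picking filament segments.

Could the interface substitution prevent assembly? Native PAGE alone would not tell me, but wild-type strand exchange over 5 kb requires functional filaments, and imaging uses the same protein and DNA concentrations. Three nucleotides per subunit matches the binding stoichiometry.

The main change is ATPγS. It is hydrolyzed slowly, so 2 mM should comfortably outlast 15 minutes with 10 µM protein and hold the extended state. It could mask a subtle defect by stabilizing the interface, which limits interpretation but does not alter picking. With 10 mM magnesium, these stable filaments might also associate sideways, and circular DNA will impose some curvature. Both would be visible in micrographs and class averages.

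I would therefore use standard helical processing. Trace filaments, initially by hand to train a picker, and extract overlapping segments in 384-pixel boxes, giving 384 × 0.85 ≈ 326 Å, or over three turns. With a pitch near 95 Å and about 6.2 subunits per turn, the starting rise is 95/6.2 ≈ 15.3 Å and the right-handed twist is 360/6.2 ≈ 58°. Space segments by three subunits, 3 × 15.3 ≈ 46 Å, and use binned 2D classification to keep straight, single filaments.

Start the reconstruction from a featureless cylinder with C1 point symmetry, since the filament is polar, and let rise and twist refine. Keep each filament within one half-set so that overlap does not inflate resolution. Then unbin, refine CTF and motion, and locally refine the central subunits.

I am confident that a variant passing your assays will give extended filaments. A map near 3 Å showing ordered interface side chains is plausible, depending on ice quality and the yield of isolated segments.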